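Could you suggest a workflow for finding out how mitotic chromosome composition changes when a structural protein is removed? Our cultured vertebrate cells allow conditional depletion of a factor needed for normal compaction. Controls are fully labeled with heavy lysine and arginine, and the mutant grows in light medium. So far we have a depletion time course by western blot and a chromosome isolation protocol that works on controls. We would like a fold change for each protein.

Ratios in this kind of experiment arise from two things: how much of a protein each chromosome carries, and how many chromosomes from each culture reach the final sample. The customary mixing of equal cell numbers assumes that the second factor cancels. If your depletion weakens chromosomes, they can be lost selectively during lysis and gradients. For condensin, allow for losing about half.

Scaling to a histone afterward may not help, perhaps because background proteins are recovered independently of chromosomes and are inflated by the correction. Begin instead by measuring purified DNA yield per mitotic cell in each condition. Comparable yields allow early mixing. If the mutant gives less, proceed as follows.

1. Use your time course to find a depletion that still allows roughly 80% of cells to arrest in mitosis. Accept incomplete depletion if necessary to keep nuclei out.
2. Keep the labels apart throughout isolation, treating them identically. Grow surplus mutant cells and pool about three preparations per condition.
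3. Determine each pool's DNA concentration, c, by PicoGreen within its linear range, before any SDS buffer goes in.
4. Mix the same DNA mass, m, from both pools by taking m/c of each, with the smaller pool setting m. This matters most, because it puts equal amounts of chromosomes in both channels. Handle them together thereafter.
5. Confirm that all core histones are near one, and only then report log2(R_protein/R_H4), where R is light/heavy.

Partners of your factor should decline selectively. Should the histones stay uneven, recheck the DNA readings and consider a real change. Unaltered micrococcal nuclease ladders alongside low yield favor poor recovery over histone loss.

This approach rests on condensin depletion in a single cell line, without a direct measurement of fragility. It also describes only chromosomes that survive, and isolation errors are no longer shared. Image key proteins in intact cells, and believe small shifts only when independent pools agree.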